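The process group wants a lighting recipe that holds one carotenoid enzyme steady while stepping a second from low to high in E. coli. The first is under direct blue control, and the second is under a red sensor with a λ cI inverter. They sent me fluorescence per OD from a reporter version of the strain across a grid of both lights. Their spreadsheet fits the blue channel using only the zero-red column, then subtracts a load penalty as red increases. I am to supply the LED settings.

Each column of that grid was produced at a different repressor level. At zero red the inverter's output is off and cI is highest, and raising red lowers cI. Since abundant cI can suppress a partner with no intended cI target, their baseline may be the most suppressed column. The penalty could then have the wrong sign. I would add blue just as the first enzyme was rising anyway, and any pigment change would be wrongly credited to the second.

I will annotate the grid with expected cI, then compute R = P(high red) / P(zero red) at each blue level that gives expression. P is the blue reporter's background-corrected fluorescence per OD. Values above one suggest suppression, values below suggest burden, and values near one may hide both.

I will request an inverter-free version of the red circuit too. If red then stops mattering, the inverter is implicated, although reversed, weaker output makes this an imperfect load control.

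For the recipe, I will interpolate the blue setting that holds P constant at each red step. Evidence for the effect is limited, and costly enzymes could let burden dominate, so I must recheck with the real enzymes.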